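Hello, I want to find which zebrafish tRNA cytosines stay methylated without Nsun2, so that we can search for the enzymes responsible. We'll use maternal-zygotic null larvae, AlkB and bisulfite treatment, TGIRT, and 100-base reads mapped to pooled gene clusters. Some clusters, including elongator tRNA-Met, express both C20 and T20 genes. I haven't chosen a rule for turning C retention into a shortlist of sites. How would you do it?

Leftover maternal enzyme would be most people's first thought, but maternal-zygotic nulls dispose of that.

What catches my eye is that one count will combine molecules with different starting bases. An assay that infers protection from an unchanged letter relies on that letter having been there originally. If a relative in the pool can be misread as that letter, it looks protected too.

Your T20 genes are such relatives. Their transcripts can carry a modified uridine, probably acp3U, which AlkB doesn't remove and which often comes out as C after TGIRT. That signal needs no cytosine methyltransferase, so it should persist in your mutant. It could top your shortlist and send you after an enzyme that doesn't exist. Correcting for dilution by the T20 genes would only push it higher.

I would build the rule this way. Split each RNA sample into untreated, AlkB-only and AlkB-plus-bisulfite libraries, and flag positions where expressed members mix C and T. Identify members from other positions, never the one being scored. From the AlkB-only reads, estimate f, the share encoding C, and e, the rate at which U members read as C. With no methylation at all, expect retention of about (1−f) × e.

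Shortlist a flagged site only if it clearly exceeds that figure or retains C in independently identified C members. Describe a position 20 that fails as likely misincorporation at a modified uridine, and leave it out of the enzyme search.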